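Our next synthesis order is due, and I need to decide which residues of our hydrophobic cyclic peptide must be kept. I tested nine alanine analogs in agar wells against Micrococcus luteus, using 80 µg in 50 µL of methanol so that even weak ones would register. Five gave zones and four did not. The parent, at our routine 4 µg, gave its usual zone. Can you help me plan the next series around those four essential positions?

Hold the order, because those positions have not been shown to be essential. You loaded the analogs at twenty times the parent's dose. With hydrophobic peptides, a zone can disappear as loading increases, so a blank analog could be as potent as the parent. Evidence for this behavior is limited, and you need to check your own compounds.

1. Run the parent at 0.04, 0.4, 4, 40 and 80 µg, keeping 50 µL per well and recording concentrations. Include a solvent control.
2. Compare all nine analogs near the parent's best dose, then across the entire series. The five positives could also be past their peaks.
3. Refine each peak and upper limit in twofold steps, spacing wells for the biggest zone.
4. Wherever a dilution works but 80 µg fails, confirm both side by side from the same stock.
5. Plot all responses and tabulate each compound's lowest active, best and highest active doses.

Base the order on those profiles. Provisionally keep a residue when replacing it weakens or removes inhibition across the range.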